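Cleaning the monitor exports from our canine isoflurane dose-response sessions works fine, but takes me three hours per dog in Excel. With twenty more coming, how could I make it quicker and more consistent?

Replace the hand editing with one R or Python script that processes every dog identically. Expect about a day to write it and minutes per dog afterward.

1. Keep the exports untouched in one folder, named by dog and date. Avoid resaving them in Excel, which can alter timestamps.
2. Make one log with a row per dog and isoflurane step, giving start time, end time and any clock offset. List manual exclusions, such as line flushes, on a second sheet.
3. Write your current cleaning decisions as rules. Convert error codes to missing values, and flag impossible readings and sudden jumps, keeping limits wide enough to preserve real hypotension at high doses.
4. Have the script take medians over a fixed window, such as the last five minutes of each step, and flag windows with under 80% valid data.
5. Output one combined table and a plot per dog showing the windows and rejected points, so you review by eye in a minute or two.
6. Test it against two dogs you've already cleaned, then rerun all of them so the whole study follows the same rules.

I'd use R with readr, dplyr and ggplot2. If nobody codes, Excel's Power Query (Data, Get Data, From Folder) records your cleaning steps once and replays them on new files, although plotting is clumsier. Either way, synchronize the clocks before each remaining session.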